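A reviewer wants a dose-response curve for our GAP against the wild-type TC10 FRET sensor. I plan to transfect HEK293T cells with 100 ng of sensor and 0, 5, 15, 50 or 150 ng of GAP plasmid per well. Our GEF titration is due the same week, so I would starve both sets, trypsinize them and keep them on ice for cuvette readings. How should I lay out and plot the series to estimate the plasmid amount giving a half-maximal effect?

Change how you prepare the GAP series before thinking about the fit. In starved, trypsinized, chilled HEK293T cells, the TC10 sensor already reads at baseline. Your zero-dose point would be on the floor, so even a potent GAP would give a flat curve. In fixed, attached monolayers the sensor reads nearly fully active, which gives you a range to titrate through.

1. Seed the GAP series on poly-L-lysine-coated plates suitable for your plate reader.

2. Transfect your planned amounts, holding sensor constant and balancing total DNA with empty vector. Include sensor plus p50RhoGAP as a positive control, since it lowers the signal in this preparation.

3. Leave the cells attached and in serum. At 48 hours after transfection, fix them in the wells for 15 minutes with 1.0% formaldehyde in PBS.

4. Wash twice with PBS and read straight away in the plate. Divide acceptor emission by donor emission for each well.

5. Handle the GEF series separately, because the high monolayer signal would leave it little room to climb. Starting 48 hours after transfection, serum-starve for 6 hours in medium containing 2.0% bovine serum albumin. Wash with PBS, trypsinize briefly, resuspend in cold PBS and hold unfixed on ice until the cuvette reading. Give its sensor-only sample exactly the same treatment.

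6. For each series, plot the change from its own zero-dose ratio against plasmid amount. Expect an effective GAP to drive the curve down and an effective GEF to drive it up. If the response reaches a plateau, read off the amount giving half that change.

These curves show a dose-dependent effect of co-expression, which does not by itself prove direct action on TC10. Send the reviewer two panels, with the GAP measured in monolayers and the GEF in suspension, and state the preparation in each legend.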